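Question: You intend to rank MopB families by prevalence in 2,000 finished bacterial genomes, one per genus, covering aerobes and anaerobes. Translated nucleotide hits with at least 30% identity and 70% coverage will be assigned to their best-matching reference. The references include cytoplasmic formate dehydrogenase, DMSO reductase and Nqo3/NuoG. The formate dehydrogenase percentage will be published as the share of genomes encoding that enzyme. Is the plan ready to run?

Model answer: Missing genes would ordinarily threaten a prevalence estimate, but these genomes are finished. The difficulty lies in asking an aggregate score to make a distinction that rests on one amino acid. When an enzyme and a cofactor-free relative have the same domains, their many shared positions swamp the one that matters, and the nearest reference may belong to the wrong family.

Under these thresholds, a substantial share of cytoplasmic formate dehydrogenase assignments can be NuoG, despite its presence in the reference set. Complex I is widespread, so both the enzyme's percentage and its rank are liable to be exaggerated. As written, the plan yields only an upper bound on detected carriers.

It is ready once it includes a metal-ligand check for every hit to this family, strong matches as well as marginal ones. Align them with characterized catalytic and cofactor-less proteins, and fix the ligand column by reference to a known structure. Retain cysteine or selenocysteine, exclude well-aligned sequences with neither, and class the remainder as unresolved. Do not extend that residue rule to all MopB families, since some use serine, aspartate or no protein ligand. Report the excluded fraction, recalculate prevalence by genome with and without unresolved candidates, and rank the families again.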